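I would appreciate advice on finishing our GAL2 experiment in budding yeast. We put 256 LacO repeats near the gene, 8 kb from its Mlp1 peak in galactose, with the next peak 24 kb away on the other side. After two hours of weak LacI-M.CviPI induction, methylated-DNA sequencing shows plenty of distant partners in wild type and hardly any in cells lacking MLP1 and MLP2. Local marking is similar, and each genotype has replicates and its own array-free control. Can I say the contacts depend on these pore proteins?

Yes, that is the natural reading. I would hesitate over sparse contacts if the repeats were within about 3 kb of an attachment site, where tethering seems to limit what the enzyme can reach. Yours are 8 kb from the closer peak, and both genotypes carry the same insertion. Keep these strains and finish as planned.

First, compare each genotype with its own control, using read counts for individual nucleosome-depleted regions. Apply the same cutoffs to both, namely adjusted P below 0.05 and log2 fold change above 0.7.

Next, plot nearby calls separately from those past 30 kb or on different chromosomes. The preserved local signal shows that the mutant still recruits active enzyme.

Then ask what share of the wild-type partners bind Mlp1, using all nucleosome-depleted regions as the baseline. Clear enrichment would support their meeting at pores.

Finally, test a few pairs by targeted 3C in both backgrounds, as Hi-C would probably overlook them. Describe the contacts as dependent on Mlp1 and Mlp2, and give the 8 kb spacing with the counts.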